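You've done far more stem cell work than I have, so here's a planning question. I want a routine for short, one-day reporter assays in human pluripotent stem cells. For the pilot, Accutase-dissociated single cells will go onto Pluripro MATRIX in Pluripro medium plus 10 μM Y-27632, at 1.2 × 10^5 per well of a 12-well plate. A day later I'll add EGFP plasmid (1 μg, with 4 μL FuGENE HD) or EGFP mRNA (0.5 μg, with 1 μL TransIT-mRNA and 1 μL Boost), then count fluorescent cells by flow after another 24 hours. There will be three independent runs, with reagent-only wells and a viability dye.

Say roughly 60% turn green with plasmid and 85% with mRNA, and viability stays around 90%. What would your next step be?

The main thing I'd weigh is whether the green cells are still pluripotent after dissociation and transfection. They are read 48 hours after plating and only 24 hours after adding complexes. Even deliberate differentiation generally takes two to four days or more to clear OCT4 protein from most cells, and yours remain in maintenance medium. The usual immediate response to dissociation is death, which Y-27632 limits. A few differentiated cells could not explain 60–85% positivity, so most of the culture would have to change identity within two days, which is unlikely.

I also checked whether anything runs out. You are seeding roughly 30,000 cells per square centimetre, so one or two doublings should leave room, with normal daily feeding. Each well receives roughly 2 × 10^11 plasmids or 10^12 mRNAs, on the order of a million or more copies per cell, so supply is ample. EGFP matures within about an hour and persists for about a day or longer. The mRNA signal should therefore be near its plateau at 24 hours, while plasmid expression, which needs nuclear entry, may still be rising. That may explain part of the gap, but it is a real advantage for mRNA in a one-day assay.

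I'd accept the pilot and move on to your actual reporter under the same conditions. Use mRNA as the default for delivering a sensor protein or testing translation and untranslated regions. Use plasmid for promoter, enhancer or transcriptional response reporters, which need a DNA template, and for which 60% is plenty. In that first run, include a known positive control and a co-delivered normalising reporter, and read at roughly 6, 12 and 24 hours, since a short-lived reporter made from mRNA will peak earlier than EGFP. A one-off OCT4 or TRA-1-60 co-stain would document the cells' identity, but I wouldn't hold up the work for it.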